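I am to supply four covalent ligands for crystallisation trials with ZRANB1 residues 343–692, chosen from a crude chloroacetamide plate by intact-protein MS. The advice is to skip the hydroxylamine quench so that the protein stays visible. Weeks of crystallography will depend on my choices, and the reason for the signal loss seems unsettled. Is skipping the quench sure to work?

For avoiding the loss caused by the quench, yes, I can rely on it. This construct loses its MS signal with quenched libraries, and screening it unquenched works. The evidence is hands-on screening rather than a designed comparison. I don't need the mechanism, because whether the quench destabilises ZRANB1 or hampers its detection, leaving it out removes the cause.

That doesn't promise me four good ligands. Unquenched screens can find real inhibitors, but the ester I leave behind can acylate protein amines and may make a weak compound look strong. I therefore need reagent-only wells next to my DMSO-only wells, and anything labelling more than once is out.

I'll check conversion at 1 hour, then give 0.5 µM protein 24 hours at 4 °C with 50 µM unquenched library, in 25 mM HEPES pH 7.5 and 50 mM NaCl. My benchmark will be each compound's parent fragment on ZRANB1, with no numbers borrowed from quenched screens. I'll have the compounds that beat it purified, measure them again and send the best four confirmed ligands for crystallisation.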